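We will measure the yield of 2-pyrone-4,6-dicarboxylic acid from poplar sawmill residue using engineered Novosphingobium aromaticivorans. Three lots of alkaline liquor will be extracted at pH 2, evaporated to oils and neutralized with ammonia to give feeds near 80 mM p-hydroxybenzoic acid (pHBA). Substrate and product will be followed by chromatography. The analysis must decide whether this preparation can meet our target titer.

The usual calculation assigns one ammonium to each pHBA, which can understate these feeds' load about fourfold. We will therefore record each lot's base demand and report absolute reactor ammonium, including pH control, flagging values around 100 mM or higher.

Such concentrated feeds can convert poorly, so we will also measure yield at several dilutions, without assuming whether ammonium or co-extracted organics explain any shortfall. Extraction at pH 5.5 with water back-extraction brings the ratio near one, but its conversion benefit at matched strength is unestablished. We will try it only if no tested strength meets our target.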